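## Area scores and already sensitive genes

In pooled CRISPR interference (CRISPRi) screens that compare two *Mycobacterium tuberculosis* strains using guides of graded strength, some genes show no dose response, and their fitness curves fit poorly. These tend to be genes that are already very sensitive to knockdown in the reference strain and become more so in the mutant.

The usual score, the area between the two strains' curves, can therefore miss them. Comparing fitted fitness at zero predicted guide strength calls many genes that area does not, roughly a third of the combined list for a rifampicin-resistant mutant and its parent grown in broth.

A possible reason is that both curves lie near a fitness floor, so averaging across strengths dilutes a difference confined to weak guides. However, many of the extra calls could instead be unstable intercepts from poor fits.

## Scoring the weak end of the curve

Keep genes with flat, strongly depleted curves. For each gene and strain, fit log2 fold change (with versus without inducer) against predicted strength s, scaled from 0 to 1. Match generations between strains; estimates at 25 generations work. One workable model is a Bayesian fit of f(s) = B/(1 + exp(−H(s − M))), where B is the depletion plateau, H the steepness and M the midpoint.

Do not force f(0) to zero. It describes a theoretical weakest targeting guide, and a guide scored near zero can still repress. Mathematically, the curve can start near its plateau only if M is allowed to be negative.

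Alongside area, compute f_mutant(0) − f_reference(0) for every gene. A negative value means that the weakest knockdown is predicted to cost the mutant more. A workable way to combine the scores is to call a candidate when the 95% posterior interval of either between-strain difference excludes zero. Requiring zero-strength hits to pass the area test would discard the very genes this score adds.

## Checking raw weak guides

For genes called only at zero strength, compare the between-strain gap in raw weak-guide depletion with the same gap for similarly depleted guides targeting uncalled genes. A consistently larger gap across several guides supports a gene-specific difference rather than a fitting artefact or screen-wide shift.

## When to use both scores

Area remains reasonable for genes with a gradual dose response in both strains. Whether the extra yield carries over to other strain pairs, organisms or CRISPRi systems isn't established, nor is the combined list's false-positive rate.

By default, compute both scores and report the union as candidates, noting which score called each gene.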